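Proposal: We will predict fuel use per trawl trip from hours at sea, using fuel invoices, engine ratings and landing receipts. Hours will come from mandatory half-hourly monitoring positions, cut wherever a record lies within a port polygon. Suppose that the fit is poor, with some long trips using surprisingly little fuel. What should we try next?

Review: Before adding predictors, examine the screen that defines your cases. A test modelled on ordinary examples overlooks real ones that lack the usual mark. Fly geneticists who screen for visible DNA deletions can discard true mutants whose defect is possibly a tiny, distant regulatory change.

Your screen overlooks port calls during which nothing was transmitted. Two trips and the idle days between them become one long, apparently economical voyage. Even under compulsory reporting, around one trip in eight can lack an in-port record at its start or end, and merely marking the gaps leaves those hours wrong.

Rebuild the trips first. Where a vessel disappears heading in and reappears heading out, deduct the steaming time to and from port from the gap. Split if enough remains for a stop, judged against known calls at that port. Seek a matching landing receipt, place each boundary by adding or subtracting distance to the dock divided by speed, and refit.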